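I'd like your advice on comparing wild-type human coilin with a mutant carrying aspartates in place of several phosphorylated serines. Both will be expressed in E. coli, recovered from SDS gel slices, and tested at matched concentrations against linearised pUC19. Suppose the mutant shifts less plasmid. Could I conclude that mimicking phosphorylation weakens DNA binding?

The difference could reflect bacterial RNA, which stays with coilin through SDS gel purification and suppresses its shift. Before adding plasmid, digest both proteins, initially with 0.5 units RNase A and 20 units RNase T1 per 500 ng (30 minutes, 37°C). Run each beside its mock-treated counterpart, with RNase-plus-plasmid and digested-protein-only lanes to expose misleading bands. Confirm that both remain soluble and show no RNA on stained agarose. Failing that, try anion exchange or on-column urea washes with refolding, then recheck. Rank the variants once both pass.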